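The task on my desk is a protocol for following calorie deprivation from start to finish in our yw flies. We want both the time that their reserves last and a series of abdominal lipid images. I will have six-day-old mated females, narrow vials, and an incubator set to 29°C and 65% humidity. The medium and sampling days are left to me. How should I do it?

I want to subtract one thing, and the easy methods subtract many. Any extra change that shortens life would get counted as an earlier end to the fuel. Water agar has no added minerals, while PBS agar offers mainly sodium chloride. The evidence, though limited, is clearest against PBS: flies can die on it earlier than their reserves warrant. I'd report too short a time and lose the late images.

I'll use the holidic mineral base in 2% agar, which permits up to about ten days, although the reason isn't known. After autoclaving and cooling to 60°C, each litre gets sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separate stocks supply 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. I must verify these against the standard formula.

With 15 flies per vial, I'll transfer every other day and count deaths twice daily. Dissections will run through at least day seven, to capture oenocyte lipid falling after its initial rise.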